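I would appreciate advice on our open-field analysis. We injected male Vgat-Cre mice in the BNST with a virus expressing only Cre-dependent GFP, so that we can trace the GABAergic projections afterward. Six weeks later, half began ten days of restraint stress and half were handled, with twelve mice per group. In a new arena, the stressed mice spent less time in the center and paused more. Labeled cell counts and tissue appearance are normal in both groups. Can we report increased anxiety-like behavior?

Yes, provided the usual analysis supports it. Pausing in a new arena raises concern about seizures when BNST or central amygdala inhibitory neurons have been destroyed weeks earlier. Your virus only labels those cells, so that concern does not apply and there is no reason to add EEG.

Use center time as the primary outcome, unless you specified another beforehand. Apply the same center boundary and immobility threshold to every video, and have someone unaware of treatment check the tracking. Compare the groups with Welch's t-test if the animals are independent, or use a mixed model with cage as a random effect if they were housed together. Show each mouse, along with the group difference and its confidence interval.

Next, examine total distance and speed while moving, since a general drop in activity can reduce center time. The fraction of distance traveled in the center helps separate the two. If center avoidance holds up, report that restraint increased anxiety-like behavior in the open field, and continue with your tracing as planned.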